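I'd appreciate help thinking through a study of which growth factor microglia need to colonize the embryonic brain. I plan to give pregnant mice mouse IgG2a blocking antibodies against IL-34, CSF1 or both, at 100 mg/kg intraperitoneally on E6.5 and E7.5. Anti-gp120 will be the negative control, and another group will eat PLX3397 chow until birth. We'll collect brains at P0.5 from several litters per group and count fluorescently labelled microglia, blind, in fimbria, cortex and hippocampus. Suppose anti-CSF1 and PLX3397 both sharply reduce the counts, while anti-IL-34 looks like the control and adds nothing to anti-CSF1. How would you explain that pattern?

A microglial precursor arises in the yolk sac around the time of the injections, enters the brain from about E9.5 and then proliferates until birth. Throughout, it needs CSF1R signalling, which either CSF1 or IL-34 can supply. PLX3397 inhibits the receptor continuously, whereas each antibody removes one ligand for as long as enough antibody remains nearby.

The main concern is that anti-IL-34 could disappear during the roughly twelve days between the last dose and collection, letting cells recover or meet a late requirement unhindered. However, mouse IgG2a has a half-life of roughly a week, so about a quarter of a very large dose could remain, somewhat less after dilution by pregnancy. Maternal IgG transfer also increases late in gestation. Escape would require much faster clearance than that. Anti-CSF1, with the same isotype and schedule, leaves a strong deficit at birth. That could partly reflect an early hit, so it does not prove persistence, but it fits effective exposure and gives no reason to expect selective loss of anti-IL-34.

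Once inside the brain, the cell might also be sheltered from antibody while receiving IL-34 from neurons. Yet it lives for days in tissue whose barriers are still maturing, and the dose is high. Incomplete blockade could conceal a small late contribution, but is unlikely to conceal a major role in colonization. Moreover, any IL-34 available to these cells evidently fails to rescue them when CSF1 is blocked. Collection at P0.5 leaves little time for recovery after birth.

The pattern is best explained by CSF1 being the main CSF1R ligand needed to establish embryonic microglia, with IL-34 largely dispensable up to birth in these three regions. PLX3397 supports the receptor dependence, and the combination reveals no additional IL-34 contribution. The counts do not distinguish effects on precursor survival, entry and proliferation, and they are compatible with grey matter microglia becoming dependent on IL-34 after birth.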